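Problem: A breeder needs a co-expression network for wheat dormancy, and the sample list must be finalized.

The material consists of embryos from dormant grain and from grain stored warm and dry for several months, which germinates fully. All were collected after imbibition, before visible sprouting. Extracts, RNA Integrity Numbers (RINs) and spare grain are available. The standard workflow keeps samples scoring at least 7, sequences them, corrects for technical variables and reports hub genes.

**Action:** Tabulate RIN by storage treatment before filtering or correcting anything. Warm, dry afterripening can cost about two units, even in fully germinable seed that has taken up water. The filter could therefore delete the non-dormant group, and correcting for RIN could strip out the dormancy contrast. Either would leave hubs that say little about dormancy. The size of the drop is poorly established outside red rice, so rely on your own table.

**Diagnosis:** If stored replicates are consistently lower than intact dormant controls extracted with them, treat the gap as part of the treatment. Suspect handling when controls are also low, replicates disagree or scores are far under 6.

**Remedy:** Have the facility accept scores near 6 and apply one tolerant library protocol to all samples. Incubate spare grain below germination temperature to obtain another low-RIN group. Similar expressed-gene counts and dominant transcripts, with only one low-RIN group diverging, argue against degradation driving the network. Flag respiration and fermentation hubs, which may reflect recovery from storage.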